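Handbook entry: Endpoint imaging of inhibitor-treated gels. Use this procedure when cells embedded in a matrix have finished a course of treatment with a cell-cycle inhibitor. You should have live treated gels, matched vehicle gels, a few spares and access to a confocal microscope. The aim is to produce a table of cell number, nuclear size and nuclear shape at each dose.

Define each cell by its body, then record what nucleus it contains. A drug such as FDI-6 can leave roughly half the cells without visible Hoechst staining, often with no dead-cell signal either. Counting nuclei discards those cells without warning.

1. Stain live gels for 30 minutes in 2 µM calcein-AM and 4 µM ethidium homodimer-1, adding 5 µg/mL Hoechst 33342 for the final 8 minutes. Acquire transmitted light too, because affected cells may be dim.
2. Segment bodies from calcein with nuclear seeding switched off. This matters most, since seeding would lose every cell lacking nuclear signal. Add ethidium-positive cells and flag bodies found only in transmitted light. Omit roundness filters, which reject thin, protruding cells.
3. Enter one row per body. List inseparable clusters as colonies, by number and size, because their nuclei give no dependable cell count.
4. Segment DNA separately and link each piece to the body around it, so fragments never become extra cells. Record fragment count, total nuclear size and status as intact, fragmented or undetectable. For undetectable nuclei, keep the row and leave size and shape blank, because zeros would distort averages.
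5. Derive thresholds from background and vehicle cells at the same depth, since signal fades through the gel. Inspect treated cells before choosing debris cutoffs, so small fragments survive.
6. Report each gel's total cells, fragmented fraction and f, the number lacking detectable nuclei divided by all cells. Place f beside nuclear measurements, which cover only 1 − f of the population.
7. Validate against blinded manual body counts in every condition, expecting vehicle f near zero. Search full stacks for out-of-plane nuclei, and image unstained treated gels to reveal compound fluorescence.
8. Confirm missing nuclei after fixation with another DNA dye or lamin staining, because quenching, altered uptake or efflux could explain them. Calcein signal likewise does not establish that cells can divide.

The rough magnitude above rests on one compound at high concentration. If your pilot shows one nucleus in nearly every body under all treatments, ordinary nuclear segmentation will do.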